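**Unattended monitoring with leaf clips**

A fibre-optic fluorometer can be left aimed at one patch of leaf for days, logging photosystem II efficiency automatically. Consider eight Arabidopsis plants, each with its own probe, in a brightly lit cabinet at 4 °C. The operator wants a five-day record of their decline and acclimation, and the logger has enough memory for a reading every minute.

Set the logger to 60 minutes. Each reading fires a saturating pulse at the same tissue, and although the added light is tiny, faster repetition can substantially inhibit chilled leaves. The trace would then show the probe's effect as cold injury. Keep any daytime dark relaxation near two minutes, since longer darkness may also cause stress.

These limits rest on preliminary evidence, so include plants probed only before dawn. Compare Fv/Fm each day and ΦPSII at the finish, and space readings further apart if the logged leaves do worse.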